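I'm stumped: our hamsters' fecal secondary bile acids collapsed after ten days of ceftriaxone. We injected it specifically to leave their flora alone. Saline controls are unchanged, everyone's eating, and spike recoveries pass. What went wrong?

The ceftriaxone almost certainly reached the gut anyway. A substantial share is excreted in bile, so even injected doses suppress the anaerobes that make secondary bile acids. Your result is probably real.

To confirm it, look at the primary bile acids in your existing data:

- If cholic acid or conjugated primaries rose as deoxycholic and lithocholic acids fell, bacterial conversion has been lost. Quantitative PCR for baiCD on saved feces would support that.
- If everything fell, recalculate per dry weight or daily output, since wetter stool dilutes the signal. If totals remain low, check the gallbladder for ceftriaxone sludge and measure serum bile acids.

Tell your vet now, because cephalosporins can trigger fatal C. difficile enterocolitis in hamsters, even after dosing ends. Check twice daily for wet tail, hunching and weight loss, and handle the controls first.

For the next run, choose according to your aim:

- If you need to spare the flora, pilot a drug with little biliary excretion, such as injected gentamicin, provided its spectrum suits, and monitor kidney function. Even a mainly renally cleared drug may reach the gut in active amounts with repeated dosing, so compare fecal drug levels, bile acids and flora with saline controls at baseline and days 3 and 10.
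- If you need ceftriaxone itself, treat the flora change as part of its effect. An oral beta-lactamase arm could separate the two, but needs validating.

Use fresh animals, as recovery can take weeks.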